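Several genes of a bile acid conversion pathway can turn up in stool from someone with short bowel syndrome, although the pathway's products are almost absent. Similar genes in other bacteria are probably responsible, and a more selective gene gives a better call. Evidence that seems diagnostic in one setting can have additional sources in another.

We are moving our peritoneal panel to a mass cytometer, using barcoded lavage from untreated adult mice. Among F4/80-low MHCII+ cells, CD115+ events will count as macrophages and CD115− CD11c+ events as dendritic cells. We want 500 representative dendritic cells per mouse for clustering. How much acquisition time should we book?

CD115 has a second source, as those genes probably do: in its case, apparent dendritic cells. Changing the detector won't remove them. This gate would underestimate dendritic cell frequency, and longer acquisition would still leave the CD115+ ones out of the clustering.

By flow cytometry, the mixed CD115+ CD11c+ subset is resolved by intracellular RELMα, but not by CD64 or CD206. Verify the metal-tagged version before booking.

1. Stain pilot samples cold, then fix, permeabilise and stain for RELMα. Include a control omitting that antibody.
2. Run matched aliquots by flow. The RELMα+ fractions should agree, and CD115− dendritic cells should be essentially negative.
3. If so, count RELMα+ double positives as macrophages and add RELMα− ones to the dendritic cells.
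4. Divide 500 by the lowest corrected dendritic cell frequency, then use the event rate and number of mice to calculate the booking.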